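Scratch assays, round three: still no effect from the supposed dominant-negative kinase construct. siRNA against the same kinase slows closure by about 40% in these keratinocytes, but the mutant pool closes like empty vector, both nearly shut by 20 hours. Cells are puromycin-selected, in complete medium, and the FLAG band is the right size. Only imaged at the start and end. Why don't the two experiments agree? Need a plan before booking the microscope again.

My best bet is that the mutant isn't acting as a dominant negative. It must outcompete the endogenous kinase, and a FLAG band doesn't show that. In order of likelihood:

1. Expression is too low or patchy. Before booking, stain for FLAG and blot for total kinase and a downstream phosphosite, alongside siRNA samples. You want severalfold excess, mostly positive cells and reduced phosphorylation. Otherwise, sort or retransduce.
2. The endpoint hides a delay, since slower cells can catch up by 20 hours. Image hourly and compare rates over the first 12. Reduce growth supplements, and limit proliferation with mitomycin C (10 µg/ml for two hours, washed out before scratching).
3. Migration needs the protein but not its activity. Knockdown removes a scaffold that your mutant still provides.
4. The siRNA effect is off target. Confirm it with a second, independent siRNA.

Make the next session a rescue experiment, with control or kinase siRNA in cells carrying empty vector, siRNA-resistant wild type or siRNA-resistant mutant, in triplicate. An siRNA against the 3′ UTR saves recloning if your constructs lack it.

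If only wild type rescues, activity matters. If both do, scaffolding is likely. If neither does despite good expression, suspect off-target effects and check with a CRISPR knockout.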